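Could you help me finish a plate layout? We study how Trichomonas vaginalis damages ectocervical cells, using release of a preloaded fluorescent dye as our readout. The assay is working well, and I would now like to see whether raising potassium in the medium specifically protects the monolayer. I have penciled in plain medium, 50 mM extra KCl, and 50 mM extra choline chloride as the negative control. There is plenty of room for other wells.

Your negative control contains enough choline to be a treatment itself. At 50 mM, choline or sodium chloride can block most amoebic killing, obscuring potassium's advantage. Whether that extends to Trichomonas is uncertain, so use the spare wells to check. Dilute KCl and both those salts twofold from 50 to around 1.5 mM, adding a half-molarity potassium sulfate series. Subtract matching parasite-free blanks, normalize to plain medium, and fit half-inhibitory concentrations against added cation. Claim selectivity if the potassium salts agree and both controls need reliably higher concentrations, even if the highest doses all protect.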